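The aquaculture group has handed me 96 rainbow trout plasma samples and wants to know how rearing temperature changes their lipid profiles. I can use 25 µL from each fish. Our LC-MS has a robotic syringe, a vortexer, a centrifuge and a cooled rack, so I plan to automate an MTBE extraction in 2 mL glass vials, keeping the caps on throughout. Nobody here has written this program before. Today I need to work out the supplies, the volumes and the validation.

The cap is my most important decision. I would normally reach for PTFE/silicone, but repeated piercing fractures the facing, and vortexed MTBE then extracts the silicone. That gives intense polysiloxane peaks, which can suppress ionization and waste fragmentation scans. Pre-slit septa probably do the same, and a red rubber backing is only a partial cure.

1. I will use plain PTFE discs without any backing. I expect roughly a hundredfold less polysiloxane signal.

2. I will fit a conical, side-port needle, point style 5. Blunt needles can core the discs, and even conical ones can clog if the port is at the bottom.

3. I will add labeled internal standards before extracting. Since the discs do not reseal, waiting vials will sit at about 4°C and be processed promptly. I will not store samples under them once pierced.

4. The robot will bring 25 µL of plasma to 800 µL in 50% methanol, add 750 µL of MTBE, vortex, centrifuge and collect about 520 µL of upper phase.

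5. It will repeat with 600 µL of pure MTBE and collect about 860 µL. Omitting this round loses phospholipids and lysophospholipids. I will avoid premixed MTBE/methanol/water, which can separate in the reservoir.

6. I will adjust both withdrawals to the layers I actually see, finally leaving about 100 µL of organic phase to stay clear of the interface.

7. Before using any trout samples, I will send blanks with both discs and silicone-backed septa through every puncture and vortex, comparing the series spaced 74.019 Da apart. An unpierced blank would hide the problem. The evidence for the reduction comes from a single platform, so I need my own check.

8. I will look for debris and leaks, and weigh pierced vials across my longest wait.

9. Finally, I will measure recovery, linearity, precision and carryover in pooled plasma, watching triglycerides and cholesterol esters because they may recover least well.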